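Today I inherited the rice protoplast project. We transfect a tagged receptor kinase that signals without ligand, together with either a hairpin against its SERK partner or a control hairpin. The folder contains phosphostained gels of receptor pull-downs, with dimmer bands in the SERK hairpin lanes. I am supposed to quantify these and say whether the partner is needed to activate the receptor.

I need to know how much receptor those lanes contain. Removing a partner can deplete a receptor even when inactivating its kinase makes it accumulate. That is known for SOBIR1 in N. benthamiana, so I must check rice myself, using pull-downs from equal total protein.

If levels fall, dim bands cannot establish failed activation. I will then omit the hairpin and compare wild-type with dominant-negative SERK at matched receptor levels, dividing the receptor's Pro-Q Diamond signal by its Sypro Ruby signal. A lower ratio alongside weaker signalling would support the requirement.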